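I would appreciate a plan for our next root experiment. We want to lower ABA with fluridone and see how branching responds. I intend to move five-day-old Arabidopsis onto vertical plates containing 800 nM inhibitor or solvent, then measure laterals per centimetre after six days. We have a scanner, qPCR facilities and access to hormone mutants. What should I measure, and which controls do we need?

The most important change is to score old and new root separately over time. Expect more laterals on root present at transfer and far fewer on root grown afterwards. Density confounds both with reduced elongation, totals can cancel, and counting new growth alone misses the induction.

1. Mark every tip at transfer, including controls, and scan daily. Auxin rises during the first day, apparently driving the extra branching, while growth inhibition deepens after about two and a half days. Day six mixes that early response with later carotenoid deficiency. Confirm these timings on your plates.

2. At three to four days, count emerged laterals above and below the mark. Report counts and lengths against the corresponding solvent zone. An increased count above the mark cannot be a length artefact. Stage primordia if you need to distinguish initiation from quicker emergence.

3. Calculate overall density as emerged laterals divided by the distance from the root–shoot junction to the youngest emerged lateral, which leaves out the bare tip.

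4. Add back ABA and, separately, the strigolactone analogue GR24, since fluridone affects both pathways. Treat mutants of each with the inhibitor too. Expect wild-type responses and no restored elongation, which would argue against either hormone being the main cause.

5. Measure an auxin-responsive transcript at about four hours and auxin itself at 8 to 24 hours. Harvest roots separately, because shoots would dilute the increase. Auxin mutants can help, although their resistance is established mainly for elongation.

6. Check that a second phytoene desaturase inhibitor reproduces the pattern, or that a resistant enzyme variant suppresses it.

7. Try adding about 20 µM retinal, which can reverse the branching changes in both zones. Score elongation rescue by day two, as it fades by day three. Retinal depletion and its proposed control of auxin breakdown remain unproven, so interpret rescue cautiously.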